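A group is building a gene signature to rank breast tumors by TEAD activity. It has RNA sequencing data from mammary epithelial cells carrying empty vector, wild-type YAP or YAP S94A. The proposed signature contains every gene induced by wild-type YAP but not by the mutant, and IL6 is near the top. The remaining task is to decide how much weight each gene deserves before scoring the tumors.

The weights depend on where each gene's induction comes from. As a simplification, write YAP minus vector as T + S, the contributions through TEAD and serum response factor (SRF). S94A weakens both associations, so induction can vanish even when T is zero. Indeed, it can abolish IL6 and mammosphere responses that TEAD depletion enhances.

Depleting all expressed TEADs while keeping YAP wild-type targets T. Therefore calculate R = (YAP − vector, depleted)/(YAP − vector, control), after confirming healthy cells and reduced CYR61 and ANKRD1. Favor genes with R near zero, and exclude those near or above one.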